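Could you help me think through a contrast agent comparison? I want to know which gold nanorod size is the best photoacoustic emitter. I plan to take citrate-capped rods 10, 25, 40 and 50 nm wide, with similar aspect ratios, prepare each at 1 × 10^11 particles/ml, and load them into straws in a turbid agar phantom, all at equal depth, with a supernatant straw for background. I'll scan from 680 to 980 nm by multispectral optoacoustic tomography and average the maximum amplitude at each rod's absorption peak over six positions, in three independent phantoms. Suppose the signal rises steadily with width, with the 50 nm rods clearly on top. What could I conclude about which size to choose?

My first thought is about what equal particle numbers hold constant. At similar aspect ratios, volume scales with width cubed, so the four samples contain gold in ratios of roughly 1:16:64:125. Photoacoustic signal follows absorbed energy, so I would expect the largest rods to win simply by supplying much more gold. They also scatter a larger share of the light, which can make them poorer emitters per unit mass.

I also wonder about self-shielding. At this concentration, the largest rods could attenuate light within roughly a millimetre or less, compressing their apparent advantage. That would not undo their observed lead, but it would distort any normalization.

I would conclude that the 50 nm rods give the most signal at this particle concentration, making them a reasonable choice if particle number is limiting, as with a fixed number of binding sites. I could not call them the best emitter generally. If gold dose is limiting, they would need roughly 125 times the signal of the 10 nm rods, or eight times that of the 25 nm rods, just to tie, and I expect a smaller size to win. Before choosing, I would measure gold content by ICP-MS and compare signal per microgram across dilutions in the linear range.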